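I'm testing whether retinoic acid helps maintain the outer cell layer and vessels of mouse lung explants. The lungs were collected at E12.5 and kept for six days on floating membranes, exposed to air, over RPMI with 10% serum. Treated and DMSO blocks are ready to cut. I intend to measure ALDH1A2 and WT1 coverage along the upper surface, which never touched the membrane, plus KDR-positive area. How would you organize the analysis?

Lungs cultured this long can misexpress WT1, ALDH1A2 and KDR without any treatment, and the upper surface is not exempt. That finding rests on limited qualitative evidence, so begin by staining several independent DMSO explants together with freshly fixed E14.5 lung. Calculate coverage only if the DMSO explants consistently show a proper outline. Otherwise, mark mesothelium as unassessable, and do not interpret gaps as cell loss. For vessels, try EMCN and verify it in the same controls. To pursue the outer layer, test shorter cultures or validate an independent lineage label.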